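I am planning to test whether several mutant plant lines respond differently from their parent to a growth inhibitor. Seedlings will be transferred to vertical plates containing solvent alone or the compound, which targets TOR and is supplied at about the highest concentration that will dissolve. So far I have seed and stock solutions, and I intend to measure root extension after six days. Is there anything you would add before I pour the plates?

Add a pen mark behind every root tip at transfer and at the same hour each day. Poorly soluble inhibitors may act only briefly. Rapamycin near 10 µM, for instance, can stop slowing roots within two days, perhaps because it precipitates. Evidence across media and compounds is sparse, so the marks are your check.

The arithmetic shows why this matters. If growth were halved for two days and normal for four, your endpoint would show only about 17% inhibition, and differences between lines would shrink too.

Pour fresh replicate plates with equal solvent throughout, including controls for every line. Scan on day six and trace between marks. For each day, divide a line's mean growth on drug by its own mean growth on solvent.

Plot that ratio in a pilot and select one window for all lines. Use the early days if it returns towards 1, or the plateau if it stays down. Within the window, test the line-by-treatment interaction on log growth, allowing for plate.

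Include the stable TOR inhibitor AZD-8055 too. Recovery on your compound alone points to a problem with the compound and should not be called resistance.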